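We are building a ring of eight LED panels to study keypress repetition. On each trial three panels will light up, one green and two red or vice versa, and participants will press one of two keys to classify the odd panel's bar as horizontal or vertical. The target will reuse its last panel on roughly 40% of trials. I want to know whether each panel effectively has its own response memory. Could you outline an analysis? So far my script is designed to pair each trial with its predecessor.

A quick result from that script would tell you that the panels have entirely separate response memories, and it would be wrong. In sparse colour pop-out, repeating the last keypress saves tens of milliseconds at the same position and hardly anything elsewhere, but keypresses from further back give some benefit across positions. The position stored with a response might become vaguer over time, or a weak display-wide benefit might be offset on the next trial by an urge to change keys when the target moves.

Here is how I would proceed.

1. Preserve the complete trial order. At each of lags 1 to 8, code whether the keypress matches and whether the current target panel was then the target, a distractor or unlit.
2. Plot switch minus repeat reaction time against lag for those three categories.
3. For changed panels, calculate each participant's benefit at lag 1 and across lags 2 to 8 together. Put group confidence intervals on both. To defend separate memories, you would need both to exclude any benefit large enough to matter.
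4. Fit an accumulation model with a starting bias for every panel, since starting bias describes this priming better than drift rate or non-decision time. One suitable update is new bias = retention × old bias + step × response × exp(−distance/width). Code the response as +1 or −1 and measure distance from the target panel.
5. Refit with the exponential replaced by 1 everywhere, and again with 1 at the target and 0 elsewhere. Use the same position priming rule and the same position-independent colour rule throughout, and compare AIC.
6. Add the predictions to your plot. Expect the graded model to overshoot transfer a little at lag 1 and undershoot later.

The graded model fits such data considerably better than both alternatives, which supports partial sharing more securely than it supports the distance gradient itself. Extend the script to the full history and frame the paper around how much the panels share.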